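Can a normal result come from faulty machinery?

Bacteria can be engineered to insert phosphoserine at a stop codon. In strains lacking the termination factor RF1, failed insertion adds an ordinary amino acid instead, so protein yield stays high even when little of it carries phosphate.

A poorly coordinated mouse may crawl along a beam as quickly as a healthy mouse walks, so timing misses its impairment. In both cases, a substitute process delivers the only thing being measured.

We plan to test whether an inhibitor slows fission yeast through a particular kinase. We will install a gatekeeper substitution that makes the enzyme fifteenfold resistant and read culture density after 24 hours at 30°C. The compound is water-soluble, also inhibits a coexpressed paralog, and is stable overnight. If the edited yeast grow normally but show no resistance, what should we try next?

Density likewise records success without identifying what produced it.

| Case | Faltering route | Substitute | Readout |
|---|---|---|---|
| Bacteria | Phosphoserine insertion | Ordinary amino acid | Yield |
| Mouse | Walking | Crawling | Time |
| Yeast | Possibly the edited kinase | Possibly its paralog | Density |

Gatekeeper changes often weaken kinases. Unlike the other substitutes, this one is also hit by the test compound, so relying on it could erase resistance and make a correct target look wrong. That is a suspicion in yeast, since compensation has been inferred for just one kinase.

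Next, compare mutant and wild-type phosphorylation of a separate substrate, per amount of enzyme, without drug. Then repeat the growth curves, adding a selective paralog inhibitor, an unrelated drug, and a second target inhibitor that the mutant enzyme resists and that spares the paralog. Extra sensitivity to the paralog inhibitor, but not the other two, would support compensation and leave the target question open.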